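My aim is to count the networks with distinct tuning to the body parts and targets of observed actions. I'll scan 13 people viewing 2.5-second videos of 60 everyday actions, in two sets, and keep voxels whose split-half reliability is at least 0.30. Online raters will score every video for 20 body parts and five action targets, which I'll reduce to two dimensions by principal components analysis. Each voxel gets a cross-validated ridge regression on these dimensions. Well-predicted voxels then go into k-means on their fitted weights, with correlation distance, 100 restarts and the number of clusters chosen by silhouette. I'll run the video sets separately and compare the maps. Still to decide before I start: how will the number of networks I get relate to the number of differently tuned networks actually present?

The clustering sees only the fitted weights, and each voxel will have two. Correlation distance subtracts each vector's mean and normalises its length. With two entries, centring always leaves a pair of the form (d, −d), so any two voxels correlate at exactly +1 or −1, apart from ties, for which the correlation is undefined. All that survives is whether the first weight is larger than the second.

Every voxel therefore collapses onto one of two points. Two clusters will give zero within-cluster distance and a perfect silhouette of 1, while larger numbers can only produce empty clusters or split identical points. Restarts and reliability filtering cannot change this. The two video sets may well give matching maps, but that would only show that the same crude division is repeatable.

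I need to retain more components, choosing enough to capture most of the rating variance and predict held-out responses, so that correlation has a real profile to compare. Euclidean or cosine distance would avoid the collapse with two dimensions, but would still miss tuning differences outside that plane. I'll check the revised pipeline on simulated voxels with known numbers of networks.

As planned, I will get two networks however many are actually present, provided both weight orderings occur. That count would come from the method alone, so I must change the analysis before starting.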